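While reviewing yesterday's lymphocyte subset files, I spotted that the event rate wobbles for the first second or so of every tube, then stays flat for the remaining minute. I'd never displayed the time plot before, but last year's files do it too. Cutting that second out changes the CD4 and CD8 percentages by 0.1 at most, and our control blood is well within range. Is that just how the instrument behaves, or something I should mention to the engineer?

That's normal behaviour as the sample flow settles at the start of each tube, and it doesn't need the engineer. A difference of 0.1 is negligible, so yesterday's and last year's results stand, with no need to trim the files. It would only be worth a call if the wobble began lasting much longer or recurring mid-run despite a routine clean.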